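Calcium imaging through a mouse's skull is meant to report when the brain becomes active. But blood absorbs some of the light, and running can produce a brightening unrelated to calcium, possibly because vessels narrow. Matched mice carrying a calcium-insensitive fluorescent protein show how much is artifact.

Fluorescence is also used to track crosslinks forming in blends of silk and tissue matrix. The matrix's native glow declines during the reaction, perhaps from oxidation, and hides part of the gain. It must be followed separately with the same reagents. Each instrument merges the wanted signal with a variable contribution from the specimen.

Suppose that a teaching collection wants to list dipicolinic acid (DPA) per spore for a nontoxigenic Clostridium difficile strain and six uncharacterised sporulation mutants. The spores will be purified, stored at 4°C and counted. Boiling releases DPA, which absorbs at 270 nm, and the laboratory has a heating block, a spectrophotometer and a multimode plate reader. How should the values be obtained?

The tempting method, reading boiled extract against buffer, merges signals in just this way. DPA takes the place of calcium or crosslinks, and other ultraviolet absorbers that of blood or matrix. Here the error is upward, so an almost empty spore could be catalogued as full. Mutants with negligible DPA can give high A270 even without boiling, and matching the parent's boiled reading does not establish normal content.

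The matched control must come from each preparation, because background differs among them. For about three preparations per strain, boil 2 × 10^7 spores in 1 ml for an hour, holding an equal aliquot at 37°C. Pellet both and record the A270 difference. Confirm by mixing 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, read fluorescence against standards, with excitation at 270 nm and emission at 545 nm. List the boiled minus unboiled concentration, multiplied by extract volume and divided by spore count.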